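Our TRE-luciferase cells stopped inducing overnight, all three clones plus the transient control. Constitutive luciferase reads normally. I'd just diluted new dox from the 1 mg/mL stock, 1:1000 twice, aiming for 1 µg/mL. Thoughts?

Two 1:1000 dilutions of 1 mg/mL give 1 ng/mL, a thousandfold below your target. That would explain why all the inducible cells failed while constitutive luciferase reads normally.

1. Dilute the stock 1:1000 just once, for example 10 µL into 10 mL of medium. If you kept the first dilution, it's already 1 µg/mL, so it can't serve as a concentrate.
2. Refeed the cells, or fresh wells if you lysed them, and include a no-dox control.
3. Read at about 24 hours, although you'll often see signal by six.

If they still don't induce, make fresh stock from powder and store it in single-use aliquots at −20°C, protected from light.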